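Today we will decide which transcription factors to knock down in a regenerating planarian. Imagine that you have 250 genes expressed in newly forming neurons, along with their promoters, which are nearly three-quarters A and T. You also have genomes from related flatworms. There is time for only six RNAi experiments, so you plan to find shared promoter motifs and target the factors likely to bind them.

Search under two backgrounds, one local and one drawn from all the animal's promoters, and keep whatever either finds. With only the local model, AT-rich sites can blend in, and a homeodomain factor might never make your list. Expect less gain if the backgrounds resemble each other.

Afterwards, make each motif earn its place. Is it more frequent than in dinucleotide-preserving shuffles? Is it denser beside the start site than in the next window upstream? Is it more conserved than other promoter bases? Correct for multiple testing, and spend your knockdowns first where every answer is yes.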